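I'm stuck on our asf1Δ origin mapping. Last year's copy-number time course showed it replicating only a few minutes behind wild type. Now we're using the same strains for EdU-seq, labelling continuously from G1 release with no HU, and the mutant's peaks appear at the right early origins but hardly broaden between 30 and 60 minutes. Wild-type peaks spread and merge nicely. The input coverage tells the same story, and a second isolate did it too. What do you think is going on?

My best bet is that EdU itself is slowing the mutant's forks, since asf1Δ tolerates replication stress poorly. Doses that suit wild type can activate the checkpoint and stall S phase in cac1Δ, and asf1Δ may behave similarly. The input argues against a pulldown artefact, and the second isolate against a stray mutation.

Split one G1 culture of each strain into no EdU, your current dose and a fifth of it. Follow DNA content every 10 minutes, and blot for Rad53 phosphorylation at 60. If the delay depends on EdU, return to copy number for both strains. A lower dose, 5 to 10 minute pulses before each harvest or BrdU may work, but each needs the same check. To isolate replicated DNA without an analogue, shift both strains from heavy to light isotopes and separate it on CsCl gradients, accepting weaker enrichment.

If it also stalls without EdU, compare arrest length, medium and temperature with last year's, and score budding to check release. Hold off sequencing until you know which it is.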